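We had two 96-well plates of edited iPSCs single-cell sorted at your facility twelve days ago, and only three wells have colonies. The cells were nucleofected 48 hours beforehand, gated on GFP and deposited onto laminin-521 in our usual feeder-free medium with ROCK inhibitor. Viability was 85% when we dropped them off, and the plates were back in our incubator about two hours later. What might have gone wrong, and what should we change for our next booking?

My best bet is that cells still recovering from nucleofection didn't survive the added stress of sorting and growing alone. Three of 192 is low, as 10 to 30% is a reasonable target, and viability at drop-off won't reveal that fragility.

Next time, sort the GFP-positive cells in bulk at 48 hours, let them recover for about a week, then sort single cells without the GFP gate if expression is transient. Replace plain ROCK inhibitor with CloneR2 or CEPT. Deposit into 100 µL of pre-equilibrated medium, leave undisturbed for three days, then feed gently.

The next suspect is handling, since bicarbonate medium turns alkaline within minutes outside the incubator. Dissociate just before your slot, use HEPES-buffered sample medium and get each plate into an incubator immediately. Ask us for a 100 µm or larger nozzle, low pressure, a viability dye and a plate alignment check, since droplets can miss.

To separate these causes, include untransfected cells, both sorted and hand-diluted, and a few wells receiving 100 cells. Poor growth only in edited cells points to nucleofection or the edit, poor growth only after sorting points to the sorter, and failure throughout points to medium or coating.

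Keep your three colonies and recheck for slow starters. If sorting fails again, plate 500 to 1,000 cells per 10 cm dish and pick colonies.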